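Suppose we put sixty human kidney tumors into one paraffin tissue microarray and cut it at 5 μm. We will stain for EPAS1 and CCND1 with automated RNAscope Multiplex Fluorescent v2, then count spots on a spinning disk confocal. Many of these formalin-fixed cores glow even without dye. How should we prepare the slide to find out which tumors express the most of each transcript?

What catches a histologist's eye is that this chemistry adds its dyes last. That leaves an opening for bleaching after the probes and amplifiers have bound, on an array just as on a whole section. Pretreatment looks like the safer slot, but bleaching there worsens the stain, though we have only informal experience to go on.

So finish AMP3 and rinse in PBS. Lay the slide in a clear dish of PBS with 4.5% hydrogen peroxide and 24 mM sodium hydroxide, and give it 30 minutes on a white lightbox. Wash thoroughly in sterile deionized water and wash buffer, then continue to HRP and the dyes. Kidney tumor tissue handled like this gives countable spots. Some signal may be lost, so compare bleached and unbleached neighboring sections at identical settings, using POLR2A counts minus dapB counts.

Why should the early bleach do harm? We don't know. Alkali might degrade the RNA, or oxidation or cumulative overprocessing might be to blame. Whichever it is, bleach this array between AMP3 and HRP.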